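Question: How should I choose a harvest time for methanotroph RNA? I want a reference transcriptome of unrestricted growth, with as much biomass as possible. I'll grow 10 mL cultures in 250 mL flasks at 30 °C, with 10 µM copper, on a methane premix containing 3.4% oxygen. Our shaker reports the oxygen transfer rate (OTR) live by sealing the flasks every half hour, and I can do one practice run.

Best answer: You will be judging the cells' state from a flow that is fed by a very modest reserve. When growing consumption eats into a reserve between refills, the push behind the flow fades. Restriction can then begin while the signal is still going up.

Your reserve is the oxygen above the liquid, which dips at each closure and slides further as the culture thickens. If you harvest just before the plateau, as you might in air, your reference will probably contain the response to oxygen shortage. Later comparisons could then miss that very response.

On a feed like yours, OTR bends over gradually, with no sharp corner, and the plateau can come some six to nine hours after unrestricted growth ends. Headspace depletion is a likely reason, though unproven, and the timing may differ for your strain.

Use the practice run to plot ln(OTR) against time, and note the OTR at which it first leaves a straight line. Harvest the real cultures comfortably below that value. Half of it would give you about one doubling of margin. Check that each flask's live log plot is still straight when you sample, and if you need more RNA, pool extra flasks harvested at that same point.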